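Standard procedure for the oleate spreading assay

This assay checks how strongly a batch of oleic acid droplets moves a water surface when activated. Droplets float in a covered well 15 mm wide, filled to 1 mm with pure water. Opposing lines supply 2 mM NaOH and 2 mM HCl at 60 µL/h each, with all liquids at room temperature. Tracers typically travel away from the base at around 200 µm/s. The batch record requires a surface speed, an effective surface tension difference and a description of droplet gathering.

Molar acid and base can circulate a layer of this depth without any surfactant, possibly through buoyancy, and assays using them need surfactant-free controls before the flow is assigned. These feeds are millimolar. Their densities lie within about 0.1 kg/m³ of water, which limits buoyant flow to the order of 1 µm/s, and their heat of neutralisation is negligible. Pumping also contributes only about 1 µm/s. Both are far below the observed speed, so interpret the motion as ordinary Marangoni flow from oleate formation.

1. Rinse the well thoroughly and fill it to the stated depth. Stray detergent changes the surface response, and depth enters directly into the calculation.
2. Add the same quantity of droplets and tracers for every batch, then replace the cover. Consistent loading makes batches comparable, and the cover limits draughts and evaporation.
3. Start both pumps, with the outlet holding the level, and wait for the motion to settle. The initial burst of spreading does not represent the sustained flow.
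4. Film with a length calibration and average the tracer velocity field over about two minutes. Averaging reduces the influence of individual passing droplets.
5. Read the surface speed u along the line between the inlets, away from the walls. Using the same region each time prevents position from appearing as a batch difference.
6. Calculate Δγ ≈ 4μLu/h, where μ is viscosity, L is width and h is depth. A speed of 200 µm/s corresponds to about 0.01 mN/m. Report this as an approximate effective value, because the formula assumes a simple shallow layer. Tensiometry on separate solutions gives only an upper bound and should not replace it.
7. Note where droplets collect and disperse, since speed alone does not describe this. Enter these observations with u and Δγ in the batch record. No density matching or additional omission runs are needed for this assay.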